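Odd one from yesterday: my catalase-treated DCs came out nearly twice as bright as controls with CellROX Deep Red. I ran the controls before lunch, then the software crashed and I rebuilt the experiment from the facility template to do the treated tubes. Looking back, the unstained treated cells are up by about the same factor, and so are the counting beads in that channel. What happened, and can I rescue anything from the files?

The template almost certainly loaded a higher voltage or gain for that detector. Catalase can't brighten counting beads, so the same rise in beads, unstained cells and stained cells points to the instrument. Confirm it by comparing one FCS file from each session, looking at that channel's $PnV or $PnG keywords. Check the compensation, thresholds and scatter settings too.

You can probably rescue the comparison, provided the cells and beads are on scale and within the detector's linear range. Gate each session separately and export uncompensated, linear medians. For each condition, subtract its own unstained median from the stained median, then divide by the bead median from that session. Use the beads for this because PMT signal doesn't scale in proportion to voltage.

Since everything rose by about the same factor, expect little or no catalase effect after correction. I wouldn't trust a small remaining difference, especially if the treated tubes sat stained over lunch, as CellROX signal can change with time. Label the result as bead-normalised, and repeat it if the signal was clipped or you need it for a figure.

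For the repeat, stain fresh cells, keep the time from staining to acquisition consistent, and alternate control and treated tubes. Export the settings and note the bead median before starting, so you can restore both after a crash.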